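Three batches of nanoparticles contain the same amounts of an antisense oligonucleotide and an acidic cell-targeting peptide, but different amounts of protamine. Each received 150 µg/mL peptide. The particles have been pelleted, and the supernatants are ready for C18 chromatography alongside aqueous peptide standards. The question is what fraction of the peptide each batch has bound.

Each peak represents peptide injected, minus peptide left in the system, plus peptide inherited from the previous run. Those last two terms can grow when protamine is scarce, despite stronger gradients. Protamine-free standards therefore risk a low slope, which inflates free concentration and depresses the bound fraction, 1 − free/applied.

To shrink both terms everywhere, spike standards and separated supernatants identically with 75 µg/mL protamine, provided they remain clear and the peaks resolve. Support for this level is thin, so confirm that a protamine-only blank following the strongest spiked standard shows negligible peptide.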